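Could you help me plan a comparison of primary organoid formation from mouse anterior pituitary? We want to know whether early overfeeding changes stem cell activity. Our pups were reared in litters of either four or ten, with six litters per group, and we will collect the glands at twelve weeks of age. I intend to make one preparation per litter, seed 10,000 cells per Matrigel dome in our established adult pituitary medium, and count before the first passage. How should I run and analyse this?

Your established medium suits this experiment. Medium becomes a concern when neonatal cells are compared with adult cells, because the factor-rich adult recipe suppresses neonatal outgrowth and can hide an age difference. That comparison needs both ages grown in a reduced medium as well. Your mice will all be twelve weeks old at collection, so both groups supply the adult cells for which the recipe was developed.

Go ahead as planned. Balance the sexes between groups, and process both litter sizes on each dissection day with the same lots of medium and Matrigel. Seed several domes per preparation, feed them on one schedule, and have someone count coded images using a size threshold fixed in advance.

Average the domes so that each litter contributes one value. Compare the two sets of six values with Welch's t-test, or with a linear model including dissection day if collection spans several days. Report the difference with its confidence interval, and confirm that the organoids express SOX2 and lack pituitary hormones.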